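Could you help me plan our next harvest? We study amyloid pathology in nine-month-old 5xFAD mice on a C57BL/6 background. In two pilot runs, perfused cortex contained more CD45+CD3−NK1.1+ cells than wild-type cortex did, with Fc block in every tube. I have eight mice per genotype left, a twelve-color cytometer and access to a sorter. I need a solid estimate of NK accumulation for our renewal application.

Use these mice to learn which cells produce the increase. In SOD1-G93A cord, microglia and macrophages can be NK1.1-positive, apparently through real expression. That would repeat reliably despite Fc block. The evidence is narrow and contested, so we should test whether it applies to amyloid cortex.

1. Stain for viability, CD45, CD3, NK1.1, CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a, and add counting beads.
2. Define lineages first. Among CX3CR1+ cells, separate CD45-intermediate microglia from CD45-high macrophages. Check all CD45-high cells for F4/80. Never exclude on CD11b alone, since mature NK cells have it.
3. Set NK1.1 background separately for each lineage, and calculate positive cells as total cells times positive fraction.
4. Base your estimate on nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells, using CD49a to distinguish type 1 innate lymphoid cells.
5. Sort microglia and macrophages for Klrb1c qPCR, and reserve tissue for NKp46 staining beside spleen sections.

For now, describe the pilots as showing more CD45+CD3−NK1.1+ cells, and say that these may include myeloid cells and other innate lymphoid cells.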